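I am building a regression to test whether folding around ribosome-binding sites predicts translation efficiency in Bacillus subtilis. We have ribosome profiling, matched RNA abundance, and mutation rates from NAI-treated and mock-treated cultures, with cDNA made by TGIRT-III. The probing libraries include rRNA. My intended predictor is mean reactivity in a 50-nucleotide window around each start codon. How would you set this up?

Adenine can show the smallest mutation increase of the four bases when TGIRT-III reads NAI adducts, although it is usually a strong SHAPE responder. Your predictor could therefore partly measure adenine content. Because initiation regions are often A-rich, and composition can itself relate to translation, this could hide or distort the relationship you want.

Start by computing treated minus mock rates wherever both libraries reach 1,000 reads. For each replicate, take the ratio of the mean increase at A to the mean at C, G and U, before any scaling. The expectation of weakness rests on one protocol, so there is no standard correction factor to borrow. Compare the bases at exposed, unpaired rRNA positions too, where pairing cannot explain a shortfall.

Most importantly, fit the regression twice, once with your planned window means and once with means from C, G and U only. Averaging over a window does not remove composition bias. If adenine is weak and the association vanishes or reverses without it, do not attribute the original slope to folding.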